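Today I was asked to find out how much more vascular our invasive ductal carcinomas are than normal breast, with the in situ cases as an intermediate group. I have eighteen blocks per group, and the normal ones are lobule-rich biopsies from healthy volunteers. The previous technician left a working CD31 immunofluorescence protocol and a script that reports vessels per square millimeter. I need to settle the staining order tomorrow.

My baseline is at risk. Most lobular capillaries may show CD36 but neither CD31 nor von Willebrand factor, whereas carcinoma vessels generally show CD31 without CD36. The inherited protocol could therefore exaggerate the increase.

I will co-stain CD36 and CD31, exclude adipocytes, count each vessel with either signal once, and divide by each stromal compartment's area. Since other labs report conflicting findings, I will first check my own lobules for CD36-only structures, validating them by single-file red cells, laminin sheaths and continuity with CD31-positive vessels.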